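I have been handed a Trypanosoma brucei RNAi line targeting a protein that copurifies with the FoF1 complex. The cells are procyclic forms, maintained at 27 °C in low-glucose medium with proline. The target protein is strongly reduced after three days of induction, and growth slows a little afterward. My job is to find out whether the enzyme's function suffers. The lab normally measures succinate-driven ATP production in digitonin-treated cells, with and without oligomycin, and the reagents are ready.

Normal growth and TMRE staining can hide a large loss of FoF1 in bloodstream cells, which need only a fraction of their enzyme to hydrolyze ATP and maintain the potential. There I would expose the weakness by restricting ATP import with carboxyatractyloside.

My cells are procyclic and living on proline. Their enzyme runs forward to make ATP, so there is no imported ATP supply to the enzyme for me to restrict. The usual assay measures the activity I care about directly.

I will permeabilize equal numbers of induced and uninduced cells on day three, supply ADP, phosphate and succinate, and measure ATP with luciferase while production is still linear. Each sample gets a matched oligomycin reaction and a no-substrate control. Subtracting the oligomycin value gives the FoF1-dependent production, which I will express as induced divided by uninduced across independent cultures.

A decrease could also come from impaired respiration or nucleotide transport, so I will check uncoupled oxygen consumption, blot for the carrier and examine the complexes on blue native gels.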